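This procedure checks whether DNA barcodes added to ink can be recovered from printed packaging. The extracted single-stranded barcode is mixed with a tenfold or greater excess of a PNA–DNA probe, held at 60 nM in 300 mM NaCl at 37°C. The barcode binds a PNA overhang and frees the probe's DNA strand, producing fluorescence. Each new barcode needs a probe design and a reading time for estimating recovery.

An early reading, timed by all-DNA rules, would make recovery look falsely poor.

1. Give the PNA a ten-base overhang, because displacement keeps accelerating beyond the six bases that suffice for DNA probes.
2. Assume k is at best about 10⁵ M⁻¹s⁻¹, because displacement from PNA is roughly tenfold slower even with that overhang.
3. Calculate the time to 90% signal as 2.3/(kR), where R is probe concentration. Expect 6 minutes optimistically, or 21 minutes at 3 × 10⁴ M⁻¹s⁻¹.
4. Follow pure barcode for at least an hour before fixing the time, because rates vary with sequence.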